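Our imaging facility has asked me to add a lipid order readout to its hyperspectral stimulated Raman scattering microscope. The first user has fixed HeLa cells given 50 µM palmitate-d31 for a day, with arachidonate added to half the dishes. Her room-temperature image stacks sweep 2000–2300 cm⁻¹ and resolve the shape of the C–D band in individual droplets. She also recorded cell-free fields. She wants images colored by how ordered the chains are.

Changing the instrument does not change what the standards must resemble. Her palmitate-only droplets may be highly ordered, with a narrow peak at low wavenumber. Dried palmitic acid-d31/oleic acid mixtures fail to capture that shape, probably through incomplete mixing, while the liquid ones represent only fluid chains. I therefore need DPPC-d62 diluted with unlabeled DOPC. These phospholipids cover nearly all the cellular range, and almost undiluted DPPC-d62 should resemble her most ordered droplets.

At the bench, I will combine them in chloroform at seventeen DOPC/DPPC-d62 ratios, x = 0, 0.5 and so on to 8, and dry each on calcium fluoride. I will record about ten locations per spot at room temperature with her exact settings, since spectral resolution affects the apparent width.

Next comes validation. The approach rests mostly on visual spectral matches in fixed HeLa cells, so I need to see agreement within each spot and a match to both sets of dishes on this microscope. Repeat measurements will set my tolerances.

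For the template, I will slope-correct and normalize the 2000–2300 cm⁻¹ window. In every spectral channel, I will regress intensity against x using piecewise cubic Hermite polynomials knotted at 0, 2, 4, 6 and 8, producing y(x).

The software will discard dim pixels and find the least-squares fit of αy(x) + βb + γν + δ for the rest. The cell-free spectrum supplies b, ν is wavenumber, and α and β must be at least zero.

Before releasing images, I will review the residuals, particularly at the ordered end. Pixels peaking below pure DPPC-d62 will get a separate out-of-range color because their disorder is probably overestimated. The legend will explain that x indexes order, measures neither composition nor viscosity, and discriminates poorly at high values. She has not asked for gauche/trans ratios, so I can skip the optional bilayer simulations.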